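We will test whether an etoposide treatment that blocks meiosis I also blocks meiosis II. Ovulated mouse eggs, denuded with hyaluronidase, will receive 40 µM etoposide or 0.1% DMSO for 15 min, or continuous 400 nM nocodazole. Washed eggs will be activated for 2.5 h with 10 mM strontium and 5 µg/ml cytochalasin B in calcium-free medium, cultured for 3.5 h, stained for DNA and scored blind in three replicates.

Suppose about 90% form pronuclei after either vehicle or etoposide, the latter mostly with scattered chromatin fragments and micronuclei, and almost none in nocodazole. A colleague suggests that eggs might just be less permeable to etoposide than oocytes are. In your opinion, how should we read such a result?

Etoposide crosses membranes passively and traps topoisomerase II on cleaved DNA, producing double-strand breaks. Broken pieces lacking kinetochores are left behind at anaphase and form micronuclei. Poor permeability could explain the absence of arrest only if the eggs had escaped substantial damage, yet most contain fragmented chromatin. The drug clearly got in and acted, so your colleague's explanation is unconvincing.

Nocodazole shows that these eggs can maintain a spindle checkpoint arrest despite strontium, while vehicle shows that activation works. With about 90% forming pronuclei after etoposide too, I would conclude that a treatment which blocks meiosis I does not prevent completion of meiosis II, even with badly broken chromosomes.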